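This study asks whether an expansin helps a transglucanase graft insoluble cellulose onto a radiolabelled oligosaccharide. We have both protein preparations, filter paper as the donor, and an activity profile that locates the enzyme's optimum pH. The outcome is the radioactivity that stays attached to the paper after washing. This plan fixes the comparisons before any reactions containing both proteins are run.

The primary analysis will estimate the expansin effect separately at each of several pH values. Enhancement can vanish at the enzyme's optimum, so a comparison confined to that point could give a false negative.

We will cross expansin or matched buffer with at least four pH values, in triplicate or more. These will cover the optimum, both sides of it and the physiological pH, and will be verified in scaled-up mock mixtures. A pilot lasting up to 24 hours will identify an enzyme dose and duration giving measurable, linear incorporation throughout.

After subtracting inactivated-enzyme blanks, we will report the ratio and the difference of rates with and without expansin at every pH, with their uncertainties. Both are needed because small baselines inflate ratios.

At a responsive pH, we will check that stimulation rises with dose, requires enzyme, survives excess bovine serum albumin and disappears with a soluble donor.

Evidence for this pH dependence is limited to one protein pair in vitro, so we will not presume where the response peaks.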